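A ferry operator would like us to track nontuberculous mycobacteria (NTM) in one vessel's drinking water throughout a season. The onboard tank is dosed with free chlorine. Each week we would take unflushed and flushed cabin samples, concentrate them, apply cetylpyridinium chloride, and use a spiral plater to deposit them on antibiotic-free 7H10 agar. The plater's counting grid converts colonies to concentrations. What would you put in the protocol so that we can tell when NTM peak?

Build in colony identification, because the grid converts any growth into a concentration. In one chloraminated city system, using your decontaminant and antibiotic-free 7H11, fewer than 10% of isolates from unflushed, highest-count taps are confirmed as NTM by MALDI-TOF mass spectrometry. Its low-count buildings give mostly NTM. That pattern isn't established for your disinfectant or agar, but aboard ship it could put the apparent peak in the wrong week.

1. Randomly choose about 20 colonies from unflushed plates and 20 from flushed plates. Acid-fast stain them with a known NTM as the control. Mycobacteria and a few relatives hold this stain.
2. When nearly all are positive, identify a few as in step 4. Accept the count if they are NTM.
3. In any other case, pick at least 10% of each sample's colonies. Number them and draw lots, so that appearance doesn't guide you.
4. Run MALDI-TOF after bead extraction, using a mycobacterial library and a minimum Bruker Biotyper score of 1.6.
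5. Stain whatever remains unmatched, and sequence hsp65 or rpoB from the acid-fast isolates.
6. Multiply the grid concentration by NTM isolates ÷ isolates analyzed for that same sample.
7. Plot raw and adjusted values, noting how many picks were unidentified or would not regrow.

Once identification shows that a particular tap and flush stage give almost entirely NTM, use its raw counts.

**How much can we lean on the adjusted curve, and what if hardly anything turns out to be NTM?**

It estimates the NTM you can grow and name, so a trough doesn't show that they were rare in the water. If many colonies aren't acid-fast, the first thing to try is an antibiotic-containing medium, although it is not a proven cure. Run it beside your present agar on split samples, check its NTM recovery, and adopt it only if it reduces other growth while recovering NTM at least as well.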